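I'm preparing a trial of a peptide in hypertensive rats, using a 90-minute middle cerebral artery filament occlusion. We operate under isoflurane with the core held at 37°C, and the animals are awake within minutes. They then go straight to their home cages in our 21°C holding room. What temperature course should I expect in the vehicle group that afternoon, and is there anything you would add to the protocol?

Expect a dip to roughly 34.5°C about 45 minutes after waking, with recovery over a few hours. Thermoregulation can stay impaired after isoflurane clears, even with vehicle alone. Do not rely on stroke fever to cancel this, because such rats may reach only 37–38°C even when warmed. The dip is extrapolated from rats without stroke, so pilot it with implanted loggers reading every five minutes. Keep cages half over a 37°C mat for about six hours, and log through 24 hours to confirm that both groups stay normothermic.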